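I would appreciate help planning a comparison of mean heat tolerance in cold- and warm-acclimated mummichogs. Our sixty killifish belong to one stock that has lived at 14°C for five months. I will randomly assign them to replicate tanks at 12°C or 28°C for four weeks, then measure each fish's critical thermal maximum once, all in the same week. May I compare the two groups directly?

Your readings will come from fish with a shared cool history, each given one treatment and one trial. Trouble arises when killifish are measured cold after warm acclimation and testing, which leaves their critical thermal maximum about 1°C above that of cold-first fish even a month later. None of your cold fish takes that route, so you need no extra pilot or longer hold.

Use the same heating rate throughout and intersperse treatments across test days. Then compare the groups directly, accounting for tank, and report the difference with its confidence interval.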